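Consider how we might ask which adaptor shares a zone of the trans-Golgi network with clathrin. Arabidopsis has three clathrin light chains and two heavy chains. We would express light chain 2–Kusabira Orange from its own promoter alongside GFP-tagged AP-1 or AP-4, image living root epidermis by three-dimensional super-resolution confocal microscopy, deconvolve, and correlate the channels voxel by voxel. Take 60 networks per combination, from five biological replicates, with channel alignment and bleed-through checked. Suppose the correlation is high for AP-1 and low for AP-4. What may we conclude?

The clathrin signal begins as tagged light chain 2, made under its own promoter alongside the untagged light chains. It can remain free, bind heavy chains in cytosolic triskelia, or enter coats at the plasma membrane or trans-Golgi network. The cytosolic portion adds diffuse background, and the plasma membrane portion is left out when individual networks are selected. What remains is mainly assembled clathrin at the organelle of interest.

The part left unseen is clathrin carrying only untagged light chains. Could that hide a coat associated with AP-4? Light chains bind a conserved region of the heavy chains, each triskelion has three sites, and a coat contains dozens of triskelia. Even partial incorporation should therefore label nearly every coat. To reverse the reading, AP-4 coats would have to exclude light chain 2 almost completely, although adaptors recruit clathrin mainly through the heavy chain. Such sorting is not strictly excluded, but nothing here suggests it, and it would not undo the positive result for AP-1.

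The emitted light then passes through detection and deconvolution into a correlation. Bleed-through could inflate that number and misalignment could lower it, but both have been checked. A very dim AP-4 signal could also lower it, although this would require noise to dominate, which is unlikely for clearly visible puncta. Both adaptors carry the same fluorophore and are compared with the same clathrin marker.

The reasonable conclusion is that, in root epidermis, AP-1 shares a trans-Golgi network zone with clathrin, as marked by light chain 2, whereas AP-4 lies largely in a separate, clathrin-poor zone. This supports distinct sorting domains, although it neither demonstrates direct binding nor excludes occasional contact between AP-4 and clathrin.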